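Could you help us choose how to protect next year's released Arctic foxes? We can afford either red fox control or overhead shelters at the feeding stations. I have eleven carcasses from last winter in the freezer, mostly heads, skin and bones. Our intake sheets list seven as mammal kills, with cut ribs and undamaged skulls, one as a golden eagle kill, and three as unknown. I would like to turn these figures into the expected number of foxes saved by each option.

Those seven mammal verdicts rest on cut ribs and undamaged skulls, and an eagle can leave both. It can also eat away the wounds it made, so your tally could direct the money at the wrong predator. Reexamine all eleven first.

Begin with the mouths, because a fox that bit back may still hold feathers. Once each head thaws, note whether the jaws are shut, then search from the teeth to the throat. Photograph feathers where they lie, lift them with clean forceps, and send them dry and separately packed for identification.

Next, swab wound edges for DNA and skin the head and forequarters, concentrating on the nape and shoulders. Talon punctures that bled indicate an eagle kill, whereas paired canine marks with crushing suggest a mammal. Check rib ends for tooth marks, which show only who fed. Eagle feathers in the mouth make an eagle probable if nothing implicates another killer. Feeding damage alone leaves the cause undetermined.

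These signs rest on few cases, so check any station footage. Then compare your options with and without the probable kills. If the preferred option changes, these carcasses cannot settle the choice.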